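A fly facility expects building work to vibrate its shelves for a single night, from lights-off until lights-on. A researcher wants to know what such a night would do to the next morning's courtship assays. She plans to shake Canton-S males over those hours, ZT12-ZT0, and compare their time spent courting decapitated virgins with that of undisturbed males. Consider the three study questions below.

1. What would a hasty switch to longer shaking get wrong?

It would overstate the disruption. Sixteen hours severely impairs courtship, and even ZT16-ZT4 reduces it, whereas ZT12-ZT0 leaves it roughly intact.

2. When is overnight shaking misleading?

It misleads when near-normal courtship is taken to mean that sleep loss never matters. That broader question calls for 16 hours and a control with equal shaking over a shorter window.

3. Which schedule fits here?

Her question concerns exactly one disturbed night. She should shake during ZT12-ZT0 and test both groups that morning, as planned.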